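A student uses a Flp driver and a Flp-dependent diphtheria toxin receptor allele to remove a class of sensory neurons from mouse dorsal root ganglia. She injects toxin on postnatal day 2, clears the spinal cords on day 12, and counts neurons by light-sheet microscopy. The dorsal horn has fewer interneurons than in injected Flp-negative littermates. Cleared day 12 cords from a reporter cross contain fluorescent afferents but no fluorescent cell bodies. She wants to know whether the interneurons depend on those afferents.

Question 1. Do the reporter cords show that the interneurons were safe from the toxin?

Answer. They do not. Flp, like Cre, changes DNA permanently, but detectable fluorescence may not last, and very little receptor can kill a cell. She must image reporter cords on day 2, when the toxin was given, and regard even dim interneurons as possible direct targets.

Question 2. Would a death stain on day 12 reveal any unintended lesion?

Answer. It could miss one entirely, because death can crest five or six days after dosing and quickly subside. That timing is not established for her line, so she should stain for dying cells and gathering microglia daily. She should also report survivors in each lamina as 100 × ablated count / control count, with populations unlabeled on day 2 as specificity controls.

Question 3. If interneurons are labeled on day 2, how can she test dependence?

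Answer. She should restrict the receptor to the sensory neurons without using this driver. If the interneurons still disappear, that supports dependence on afferents. If they survive a comparable sensory lesion, direct killing is the likelier explanation.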